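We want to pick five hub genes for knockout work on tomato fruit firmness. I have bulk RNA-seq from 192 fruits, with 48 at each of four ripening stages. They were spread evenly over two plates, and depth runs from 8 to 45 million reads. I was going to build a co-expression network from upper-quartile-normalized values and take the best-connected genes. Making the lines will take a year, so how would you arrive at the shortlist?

Your hubs depend on the correlations, so validate those first. Many genes do not scale proportionally with library size. Those left with similar trends after normalization can form a false module, while opposing trends hide real edges, even within a plate and with unremarkable PCA.

Correlate each normalized gene with log filtered raw library size, using Spearman's coefficient. If roughly 95% fall within ±0.14 (2/√192), build your network. If both or either of the tails is clearly overfull, apply RUV-III:

1. Within each stage and plate, average the log raw counts of the three largest libraries and, separately, the three smallest.
2. Centre each such pair on its mean, stack them, and take the top k right singular vectors as the rows of α.
3. Choose control genes with little ripening biology, starting from housekeeping genes.
4. With Y as the sample-by-gene log counts, Yc its centred control columns and αc the matching columns of α, calculate W = Yc·αcᵀ(αc·αcᵀ)⁻¹.

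Build the network from Y − Wα, using the smallest k that removes the dependence while preserving stages. Biology confounded with depth can be lost, so confirm the shortlisted genes' key edges by qPCR.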